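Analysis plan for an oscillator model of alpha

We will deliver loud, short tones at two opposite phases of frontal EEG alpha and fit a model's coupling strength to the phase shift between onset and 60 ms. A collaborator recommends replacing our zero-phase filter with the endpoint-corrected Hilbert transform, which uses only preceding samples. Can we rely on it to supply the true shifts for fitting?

Zero-phase filtering alone will bring conditions that start opposite nearly together by 60 ms, suggesting strong resetting. Later evoked activity bleeding backward is the most plausible source. The causal transform keeps them nearly opposite, but it might trail a genuine reset, so it cannot certify weak coupling.

We will apply both estimators to identical trials at onset and 60 ms, assessing targeting from onset alone. We will fit the model separately to each set of shifts, report coupling by estimator, and draw only those conclusions that both fits support.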